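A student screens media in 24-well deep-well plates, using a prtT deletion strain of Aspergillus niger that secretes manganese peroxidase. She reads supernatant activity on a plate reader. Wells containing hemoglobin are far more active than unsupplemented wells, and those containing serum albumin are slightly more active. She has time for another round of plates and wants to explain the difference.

Question 1. Do these readings establish that the cells lack heme?

They do not. Hemoglobin also supplies protein, and albumin mimics that contribution poorly. Heme-free soy or milk can reproduce the entire boost, even after prtT deletion, while hemin may have no effect.

Question 2. What belongs on the next plates?

She should use soy protein around 5 g/L and skim milk around 7.5 g/L, from 50 g/L stocks autoclaved for 15 minutes. Other wells need filtered hemoglobin at matching doses, no supplement, or fresh hemin with and without protein. All should contain 5 g/L casamino acids and be sampled daily for four days.

Question 3. How should she interpret them?

For each day and dose, she calculates (soy or milk − unsupplemented)/(hemoglobin − unsupplemented) from blank-corrected rates. A value around one or higher makes added heme unnecessary. Heme supply deserves priority only if hemin helps. Experience differs among laboratories, and plates aerate differently from flasks, so she should confirm the answer in her production vessel.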